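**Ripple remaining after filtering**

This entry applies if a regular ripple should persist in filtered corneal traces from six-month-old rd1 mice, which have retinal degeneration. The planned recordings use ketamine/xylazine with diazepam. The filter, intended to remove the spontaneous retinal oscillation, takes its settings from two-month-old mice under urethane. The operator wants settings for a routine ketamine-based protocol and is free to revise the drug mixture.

Recalibrate in six-month-old mice under exactly the anaesthetic you will use. In adult rd1 corneal recordings, urethane yields a peak near 7-8 Hz and about 1 Hz wide, but ketamine/xylazine yields roughly 10-15 Hz and 5 Hz wide. The inherited filter is too low and narrow for that peak.

1. Settle the mixture first. Use intraperitoneal ketamine at 87.5 mg/kg and xylazine at 10 mg/kg, which lasts about an hour with spontaneous breathing. Omit diazepam, which shrinks and narrows the rd1 peak.
2. Match ages, because under this mixture the centre climbs from around 10 Hz in young rd1 mice to around 14 Hz at six months.
3. Record in darkness, average the spectra of five-second epochs, and fit log power as a background plus Gaussian peaks.
4. Start with a tunable filter centred on the median peak and covering your animals' spread. That design is unproven, so compare spectra before and after filtering.

Adopt the settings once the oscillation is gone, and reserve them for that age and protocol.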